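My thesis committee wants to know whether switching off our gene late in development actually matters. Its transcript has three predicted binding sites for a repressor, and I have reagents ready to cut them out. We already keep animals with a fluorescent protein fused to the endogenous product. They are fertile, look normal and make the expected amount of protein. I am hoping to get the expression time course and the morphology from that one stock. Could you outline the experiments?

The usual approach is to edit only the fluorescent stock, and its flaw is that a normal-looking mutant is ambiguous. The sites may be unimportant, or the tag may have weakened the protein enough to make an excess harmless. Fertility and normal abundance do not establish full activity.

First, and most importantly, generate every allele in both untagged and tagged animals. Inject each stock, since a tag and a neighboring edit will almost never recombine apart, and retain both parents.

Second, excise the three sites cleanly, separately and in combination, because they may cover for one another. Leave the remaining UTR intact, as it may promote expression.

Third, take your time course from the fluorescent lines. For each stage and cell type, subtract background and divide the mutant value by the tagged parent's. Run RT-qPCR to check that each edit affects mRNA comparably in the two backgrounds.

Fourth, try a few rearing temperatures and then fix your scoring conditions.

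Fifth, answer your committee from the untagged mutants. Grade severity in the tagged ones at the same time, because weaker defects at similar derepression suggest that the tag interferes.

Sixth, assay a direct target in the two parents. If your protein is a repressor, for example, more target in the tagged parent suggests reduced activity.

Seventh, combine any apparently harmless deletion with loss of a parallel repressor, using that repressor mutant alone as the comparison. Carry a rescuing array in case of lethality, and score offspring that lose it.

You can return to one stock if a moderate allele gives matching phenotypes in both backgrounds. A severe allele cannot establish this, because masking seems strongest near the threshold for defects. Only one protein and tag underlie this advice, so it is unclear how often masking occurs or whether shrinking or moving the tag helps.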